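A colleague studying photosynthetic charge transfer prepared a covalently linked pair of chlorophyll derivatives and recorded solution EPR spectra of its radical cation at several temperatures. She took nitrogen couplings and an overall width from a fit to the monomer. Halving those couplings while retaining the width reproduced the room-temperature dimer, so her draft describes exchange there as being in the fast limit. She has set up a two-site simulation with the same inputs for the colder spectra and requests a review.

The fast-limit claim should be withheld. Much of a chlorophyll cation's width comes from unresolved protons, and true fast exchange would shrink that contribution by about √2. An unchanged width may therefore mean that finite hopping has restored the lost breadth. Her simulation treats the protons as permanent broadening, so it may fit badly or compensate with excessive rates.

She should collect frozen-solution ¹H ENDOR for the pair and a monomer that includes the linker, confirm that they agree, and simulate the spectra to obtain isotropic couplings. The largest belong in the exchange model with the nitrogens, active only when their site carries the spin.

Her old width must then be replaced, since it already includes those protons. She should refit it against each monomer spectrum with the expanded model and negligible exchange, fix it, and fit k alone. Rates that raise the root-mean-square deviation by 5% indicate the uncertainty.

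Near-infrared comparison is needed to exclude coherent delocalization. The expected bias rests mainly on theory, so she should report fits both with and without protons.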